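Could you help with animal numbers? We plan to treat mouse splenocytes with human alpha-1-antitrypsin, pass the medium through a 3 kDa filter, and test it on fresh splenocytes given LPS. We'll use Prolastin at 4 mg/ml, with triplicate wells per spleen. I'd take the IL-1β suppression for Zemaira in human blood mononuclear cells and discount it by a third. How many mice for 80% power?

Your calculation takes its effect size from one manufacturer's material and applies it to another's. Products sharing a name can differ in ways their labels ignore, and an activity may be wholly present in one and absent from the next. Sugar analysts meet this when a tissue-derived fucosidase seems to reveal fucose in chains that have none, probably because that preparation carries a second enzyme.

Your borrowed effect may be equally tied to its preparation. If so, no discount covers it, and you would spend mice on a null result and then blame the species.

In human cells, the filtrate's activity goes with the protein's free Cys232 thiol, its probable source. Zemaira, purified with a reducing step, has plenty. Prolastin has little and gives essentially no suppression. ATP-triggered assays favour the oxidized form, so take no comfort from those. For splenocytes this is only a suspicion, but check before ordering animals. Run a fluorimetric thiol assay on both products after buffer exchange, dividing by protein molarity (4 mg/ml is about 77 µM). Pilot both on cells from the same spleens, and calculate numbers from the lot you will actually use.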